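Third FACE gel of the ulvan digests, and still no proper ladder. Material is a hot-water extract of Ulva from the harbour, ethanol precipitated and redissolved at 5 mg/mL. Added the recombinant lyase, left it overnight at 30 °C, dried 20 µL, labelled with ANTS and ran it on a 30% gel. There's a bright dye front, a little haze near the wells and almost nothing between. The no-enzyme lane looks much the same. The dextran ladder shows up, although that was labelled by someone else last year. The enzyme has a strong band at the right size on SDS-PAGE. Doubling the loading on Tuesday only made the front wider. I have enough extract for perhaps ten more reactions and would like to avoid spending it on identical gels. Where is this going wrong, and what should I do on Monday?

I'd suspect the digestion first and the labelling second. Haze near the wells fits uncut ulvan, and a band on SDS-PAGE doesn't establish activity. However, the old ladder only proves that the gel and imaging work.

On Monday, test the lyase directly at 235 nm, where its products absorb. Dilute one reaction's worth of extract to about 1 mg/mL in the enzyme's recommended buffer, or 20 mM Tris at pH 8 with 100 mM NaCl. Add enzyme and follow it for 30 minutes in a UV-transparent cuvette, alongside purchased or borrowed ulvan.

If neither rises, try fresh soluble enzyme and 1 mM calcium chloride. If only the reference rises, your extract is inhibitory or low in ulvan, so dialyse it and treat with amylase to remove starch.

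Meanwhile, label about 5 nmol each of glucose and maltose. Use 5 µL of 0.2 M ANTS in 15% acetic acid and 5 µL of fresh 1 M sodium cyanoborohydride in DMSO, overnight at 37 °C, handling it in a fume hood. If no bands appear, replace the reductant first.

If both tests pass, your small, highly charged products are probably hidden in the dye front. Sample one digest at 5, 20 and 60 minutes and overnight, heat-stop each portion, and run the gel for less time to catch the intermediates.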